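Discarding part of a sample distorts the answer whenever that part is unusual. I've been reading about estimates of adaptation that exclude very common genetic variants. Without recombination, those include harmful mutations dragged upward by beneficial ones, so excluding them conceals the dragging and inflates apparent adaptation.

Retinal dissection follows that pattern with scissors. It removes the sparsely populated margin, leaving tissue whose average cell density is higher than the intact retina's, although the total count has fallen.

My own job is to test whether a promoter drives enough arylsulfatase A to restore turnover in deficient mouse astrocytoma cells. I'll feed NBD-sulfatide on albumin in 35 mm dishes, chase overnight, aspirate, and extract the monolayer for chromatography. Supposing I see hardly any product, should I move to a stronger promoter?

Aspiration is my frequency filter and my scissors. What it removes is certainly unusual, since these cells export most of their fluorescent breakdown products. My total would read low, like the retinal count, and I could abandon an adequate promoter.

Anatomists can retreat to a region preserved in every specimen, but I need the missing part itself. Before recloning, I'll extract the 18-hour chase medium on C18 and chromatograph that. For the preceding 6-hour load, I'll handle the negatively charged lipid like a plasmid: 5 nmol in 1.5 µL methanol, mixed with 1.5 µL FuGENE HD per dish, for three to four times albumin's delivery.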